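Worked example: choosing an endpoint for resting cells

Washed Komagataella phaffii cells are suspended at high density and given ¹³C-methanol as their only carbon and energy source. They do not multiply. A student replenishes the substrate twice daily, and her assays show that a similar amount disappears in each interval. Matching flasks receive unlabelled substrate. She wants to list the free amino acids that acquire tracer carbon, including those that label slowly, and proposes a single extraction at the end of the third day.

The three-day incubation is a reasonable choice. Long incubations become a concern when resting yeast depends on formate alone. Its oxidation provides only one NADH per molecule, and free metabolites can lose label after the first day, probably because starving cells dilute them with old biomass carbon.

These flasks, however, contain methanol, which provides up to twice as much NADH. Resting K. phaffii can go on gaining label from it for three days, and the student's assays give no sign of failing consumption. Stopping after one day would risk missing the slowly labelled compounds she wants to find.

She should keep feeding and harvest as proposed, quenching in 60% methanol near −27 °C, filtering promptly and extracting with hot 75% ethanol. For each fragment, she removes natural isotope contributions other than those of the amino acid's own carbons and expresses M+0 as a fraction of all isotopologues. Provided the unlabelled samples lie within 5% of theory, an amino acid joins her list when its M+0 falls below theirs by more than both the measured error and the variation between flasks.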